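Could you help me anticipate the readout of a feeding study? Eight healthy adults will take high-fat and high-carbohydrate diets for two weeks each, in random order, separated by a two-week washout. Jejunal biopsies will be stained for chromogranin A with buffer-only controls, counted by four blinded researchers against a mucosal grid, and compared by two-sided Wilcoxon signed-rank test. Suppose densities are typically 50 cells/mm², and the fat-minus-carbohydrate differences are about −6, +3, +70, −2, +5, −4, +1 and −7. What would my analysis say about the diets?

My eye goes straight to the +70, which is larger than the typical density itself. The differences sum to +60, so the mean is +7.5 cells/mm², an apparent 15% increase on fat that comes entirely from one person. Could that person also create a significant result?

The signed-rank test uses only the signs and the order of the absolute differences, so I'll work those out. From smallest to largest, the values are +1, −2, +3, −4, +5, −6, −7 and +70. The positive ones take ranks 1, 3, 5 and 8, totalling 17. The negative ones take ranks 2, 4, 6 and 7, totalling 19. With no diet effect, I would expect 18 on each side, so this is almost perfectly balanced.

For two-sided significance at 0.05 with eight pairs, the smaller total must be 3 or less, and 17 is nowhere near that. The large response earns rank 8 whether it is +8 or +700, so it cannot drag the test into a false finding. Even omitting it leaves totals of 9 and 19, still far from significant. I would keep it in the analysis and look at that participant's sections, since these counts alone cannot distinguish a real individual response from a difference in biopsy site or orientation.

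Your analysis would give W = 17 and an exact two-sided p of about 0.95, with a median difference of −0.5 cells/mm². I would report no evidence of a consistent difference in jejunal chromogranin A-positive cell density between the two diets after two weeks, showing the individual pairs. Seven people differed by no more than 7 cells/mm², in both directions, and one had a large increase on fat. That does not establish equivalence, but it gives no support for either diet generally raising the density relative to the other.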